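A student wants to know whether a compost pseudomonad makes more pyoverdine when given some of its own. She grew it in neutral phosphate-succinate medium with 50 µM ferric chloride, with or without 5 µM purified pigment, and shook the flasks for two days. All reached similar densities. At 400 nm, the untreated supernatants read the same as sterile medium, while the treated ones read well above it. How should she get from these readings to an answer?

Subtract the added dose and compare the treated flasks directly with the existing controls.

To see why, start with what a supernatant contains. Its final pyoverdine concentration, C, is the dose, D, plus net synthesis, S. With a 1 cm path, C in µM is A400/0.019, so:

S = A400/0.019 − D.

The apparent effect of the addition is then:

E = S(treated) − S(untreated).

This difference misleads when the second term is large. That can happen with about 2 µM ferric chloride in neutral phosphate, where untreated cells run short of iron and make abundant pigment. Added pyoverdine relieves the shortage, so E can be negative despite induction. Such an experiment needs a repressed baseline, which fresh ferrous sulfate can provide.

Here, the untreated cultures grew normally and read the same as the blank. Their synthesis is already repressed, leaving no starvation-driven production for the addition to suppress. The second term vanishes:

E ≈ A400(treated)/0.019 − 5.

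A value reproducibly above zero means the addition stimulated synthesis, although it does not identify the mechanism. She can keep her medium and analyze the data she has.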